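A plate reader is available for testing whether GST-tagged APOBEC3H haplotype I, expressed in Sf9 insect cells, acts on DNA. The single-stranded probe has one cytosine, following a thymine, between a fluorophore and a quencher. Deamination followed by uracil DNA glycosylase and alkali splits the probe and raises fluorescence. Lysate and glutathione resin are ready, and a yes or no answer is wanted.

Most people would first elute the fusion to get a clear solution for the wells. Consider, however, how the reading arises. At low conversion,

signal − background ≈ g × k × E × s × t,

where g is fluorescence per cleaved probe, k is activity per enzyme, E is enzyme amount, s is the fraction of activity surviving preparation and t is time.

The question concerns k, but the instrument reveals only k × s. Eluting this fusion can push s close to zero, making an active enzyme indistinguishable from an inactive one.

Therefore, omit elution. Wash freshly loaded beads and use them immediately, since s also falls at 4°C. Mix 18 µL of 50% slurry with 2 µL of 1 µM probe, and keep it suspended for two hours at 37°C. Pellet, treat the supernatant with glycosylase and alkali, and read it. Glycosylase-dependent signal above E56A catalytic mutant beads establishes activity, though not a kinetic constant.

The elution loss is unquantified. Check yours using equal amounts of bound and eluted protein from one batch.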